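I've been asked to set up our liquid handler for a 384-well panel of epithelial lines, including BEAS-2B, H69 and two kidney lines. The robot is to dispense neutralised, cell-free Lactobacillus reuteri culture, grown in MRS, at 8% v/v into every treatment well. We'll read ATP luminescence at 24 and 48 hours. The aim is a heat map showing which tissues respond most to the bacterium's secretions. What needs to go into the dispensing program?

One dispense volume is convenient, but it gives every line 8% broth. By MTT, plain MRS halves the BEAS-2B signal at around 3% in a day, while H69 needs around 30%. Broth also accounts for most of the toxicity of buffered L. reuteri supernatant. My heat map could easily become a map of MRS tolerance.

If H69 owes its resilience to better enzymatic and antioxidant protection, that still tells me nothing about the kidney lines. Nor can I assume that MTT figures carry over to ATP. Each line needs its own curve.

The first program will therefore dispense only uninoculated, pH-matched MRS, in ten twofold concentrations from 40% to about 0.08%. Each line gets its actual assay medium, untreated wells and blanks without cells. I need plates for both time points, since tolerance falls with time. Even H69 loses roughly a third of its MTT signal after two days in 10% broth.

For each curve I'll calculate (broth − blank)/(untreated − blank) and mark the highest concentration giving about 0.9 or more.

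Wherever 8% exceeds that mark, the second program will pair supernatant with broth in twofold steps from 4% to 0.0625%. I can't count on a bacterial effect showing up down there, but it is cheap to look. I'll normalise to the paired broth only in the tolerated range, since arithmetic cannot restore damaged cells.

Should the group want heavier doses of vesicles or large proteins, I can dilute the 10 kDa retentate in RPMI-1640, giving up the small metabolites. It would need its own curve, as MTT toxicity still begins around 5% in BEAS-2B and 10% in H69 over two days.

I'll write the broth program first and restrict the heat map to doses that every line tolerates at that time point.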